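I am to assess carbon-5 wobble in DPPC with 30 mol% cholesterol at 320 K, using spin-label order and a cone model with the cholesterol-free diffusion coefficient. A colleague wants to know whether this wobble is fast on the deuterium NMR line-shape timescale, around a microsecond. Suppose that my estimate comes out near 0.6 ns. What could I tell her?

A gel phase would be most people's concern, but this sample is above DPPC's melting temperature.

I am inferring a time from a range, which goes wrong if the speed of diffusion also changes. In simulated fluid DPPC, cholesterol orders this segment yet leaves its time near a nanosecond, so the cone model's speed-up fails to appear, even as the nitroxide slows about twofold. The cause is unknown and reports are mixed. For a precise time, I would have to check by fitting order and time separately.

Her threshold, though, lies about a thousand times higher. Neither a twofold error nor the probe's own time of several nanoseconds comes close to it. I will use the cone estimate as planned, and tell her that the local wobble is comfortably in the fast limit.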